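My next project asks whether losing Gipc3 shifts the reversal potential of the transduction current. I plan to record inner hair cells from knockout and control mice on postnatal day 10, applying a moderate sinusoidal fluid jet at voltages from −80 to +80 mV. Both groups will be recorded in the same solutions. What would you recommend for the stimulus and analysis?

Your endpoint is the voltage at which the current changes sign, and finding it does not require opening every channel. Opening fewer channels makes the current smaller on either side of that voltage but leaves the zero crossing in place.

The stimulus would need more thought if you wanted maximum current. At this age, Gipc3-knockout inner hair cells respond more after a step toward the tallest row, so a sinusoid alone understates what they can produce. For your question, a clear and stable response is enough.

Choose a drive that gives a good signal without parting the rows, and keep it fixed within each cell. At each voltage, subtract the current during the inhibitory phase from that during the excitatory phase to isolate the transduction component. Sample closely around the sign change and interpolate to zero, correcting for the liquid junction potential and any appreciable series-resistance error. Return to the starting voltage to check that the response has held up. Go ahead with the plain sinusoid and compare the reversal potentials between genotypes.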